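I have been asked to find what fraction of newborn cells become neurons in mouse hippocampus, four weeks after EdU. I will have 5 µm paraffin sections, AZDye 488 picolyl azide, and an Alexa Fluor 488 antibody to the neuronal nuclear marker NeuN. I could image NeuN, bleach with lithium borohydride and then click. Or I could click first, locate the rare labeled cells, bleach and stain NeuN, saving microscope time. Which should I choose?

Either way I am counting on a treatment to remove something, but the something differs. I can't judge what survives from how aggressive a bath sounds, because the detectable part may be unusually durable. Pigmented rat eyes fixed briefly in formalin keep most of the drug they contain, and nobody has established why.

So which of my labels actually disappears? That has to be known for each one. Alexa Fluor 488 on an antibody bleaches well, but in mouse paraffin sections, AZDye 488 clicked onto EdU is still strong after two treatments. With the click first, newborn glia would glow in my NeuN image, and the apparent neuronal fraction could approach 100%.

I'll start with NeuN and accept the longer scan. Then I'll apply 1 mg/mL borohydride for 15 minutes and reimage to make sure the signal has gone. This doesn't noticeably weaken the click, which I'll run for 30 minutes in PBS with 0.2 µM azide, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. From then on, green belongs to EdU.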